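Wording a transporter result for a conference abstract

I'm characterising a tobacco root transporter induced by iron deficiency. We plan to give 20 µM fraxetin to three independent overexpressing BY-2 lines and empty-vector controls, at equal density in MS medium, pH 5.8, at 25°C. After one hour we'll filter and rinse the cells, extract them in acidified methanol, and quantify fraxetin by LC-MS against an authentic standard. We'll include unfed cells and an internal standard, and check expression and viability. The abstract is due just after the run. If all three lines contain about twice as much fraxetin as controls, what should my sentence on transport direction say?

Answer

The wording depends on what happens to fraxetin between the flask and the detector. In MS medium, this catechol can bind iron and oxidise, so the available dose may fall below 20 µM. All your lines get the same medium, though, so that is unlikely to create a consistent twofold difference. Fraxetin stuck to walls or lost during rinsing should also be similar at equal cell density. Passive entry will be appreciable at pH 5.8, where the molecule is mostly neutral, but that background would tend to hide an importer's contribution.

What happens inside is harder to dismiss. Tobacco cells readily glucosylate hydroxycoumarins and store the products in the vacuole, and an hour is enough for substantial conversion. Fraxin and related glucosides should largely survive mild extraction in acidified methanol, but their masses and retention times differ, so your fraxetin measurement will omit them. Neither the internal standard nor the unfed cells will reveal that omission.

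You could therefore be comparing small remnants of what entered. Purely as an illustration, controls holding 5 units free and 95 conjugated, and overexpressors holding 10 free and 60 conjugated, would give your doubling even though the overexpressors retained less overall. A transporter on an internal membrane could also shelter fraxetin from cytosolic glucosyltransferases without bringing any more into the cell. Three independent lines would reproduce that effect just as faithfully as true uptake.

Import remains the simplest explanation, but I am fairly confident that conjugation will be too extensive for free fraxetin alone to establish it. Split the extracts you are already making, dry and redissolve one portion in buffer, and treat it with β-glucosidase, confirming cleavage with a fraxin spike. If total fraxetin also rises, you can add "consistent with a role in uptake". Until then, submit: "Overexpressing cells contained approximately twice as much free fraxetin as controls; the direction of transport remains to be established."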